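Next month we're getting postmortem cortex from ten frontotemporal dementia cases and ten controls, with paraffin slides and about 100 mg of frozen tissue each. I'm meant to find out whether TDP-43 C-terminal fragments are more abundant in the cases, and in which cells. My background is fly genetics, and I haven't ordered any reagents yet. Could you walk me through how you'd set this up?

I'd blot the insoluble fraction to measure fragments and use the slides to identify affected cells. C-terminal antibodies also recognize full-length TDP-43, so staining alone can't identify fragments.

First, ask the bank for the pathological diagnoses, since only about half of frontotemporal dementia has TDP-43 pathology. Request confirmed FTLD-TDP with subtypes, controls matched for age, region and postmortem interval, and spare positive tissue for practice. Controls should be screened for age-related TDP-43 pathology. Arrange human tissue and biosafety approvals now.

Order antibodies to the TDP-43 C-terminus, N-terminus and phospho-Ser409/410, plus NeuN, Olig2, GFAP and Iba1, choosing compatible host species.

- Homogenize about 50 mg of gray matter with protease and phosphatase inhibitors, saving the rest. Process cases and controls together.
- Extract in high-salt buffer with 1 to 2% sarkosyl and spin at 100,000 g for 30 to 60 minutes. Keep the supernatant, wash the pellet and dissolve it in about 50 µl of 8 M urea buffer. Don't boil it, as hot urea modifies proteins.
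- Run equal tissue equivalents on 4 to 20% gels and transfer to 0.2 µm PVDF. Look for bands at roughly 20 to 25 kDa that react with the C-terminal and phospho antibodies but not the N-terminal one.
- Quantify fragments per milligram of starting tissue, with a shared reference sample on every gel, since actin is unreliable in pellets.
- For slides, use citrate pH 6 heat retrieval and co-stain phospho-TDP-43 with each cell marker. Quench lipofuscin with TrueBlack, since it mimics inclusions. Score blind, treating each donor as one replicate.

Without an ultracentrifuge, RIPA extraction followed by urea is workable, though less clean. To tie fragments more closely to cells, look for inclusions with strong C-terminal but weak N-terminal staining, and report that as suggestive, because epitope masking can look the same.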